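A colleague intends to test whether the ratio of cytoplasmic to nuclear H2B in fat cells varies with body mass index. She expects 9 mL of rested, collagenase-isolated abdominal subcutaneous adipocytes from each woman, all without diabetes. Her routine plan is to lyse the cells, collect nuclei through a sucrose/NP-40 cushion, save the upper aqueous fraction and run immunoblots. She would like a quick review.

The endpoint is a ratio between compartments, and that decides the preparation. For bulk histones from these cells, I would recommend homogenizing directly in 0.33 M sulfuric acid and removing the oil afterwards, which yields twice to three times the protein. Here it would pour her numerator and denominator into the same tube. She should isolate the nuclei, acid-extract them separately, and compare their H2B with that of the saved cytoplasm on a per-cell basis. I approve the plan as written.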